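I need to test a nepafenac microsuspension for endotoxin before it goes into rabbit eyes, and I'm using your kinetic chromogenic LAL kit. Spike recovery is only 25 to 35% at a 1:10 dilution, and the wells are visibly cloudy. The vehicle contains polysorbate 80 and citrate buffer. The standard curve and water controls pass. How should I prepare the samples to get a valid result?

Remove the particles and dilute further with a magnesium-containing buffer. You probably have two interferences: suspended nepafenac scatters light, while citrate chelates cations that the lysate needs and, with polysorbate, can mask endotoxin.

First calculate your maximum valid dilution, which is your limit in EU/mL divided by the lowest standard. Use a limit appropriate to your ocular route. For example, 2 EU/mL and 0.005 EU/mL allow 1:400.

Vortex well and try 1:50, 1:100 and 1:200, where permitted, in both LAL water and endotoxin-free 5 to 10 mM magnesium sulfate. If cloudiness persists, dissolve the drug in a little endotoxin-free DMSO, then dilute to below about 1% solvent, checking for precipitation and including a spiked solvent control. Brief centrifugation is a fallback, but it can discard particle-bound endotoxin, so validate either treatment by spiking beforehand.

Run spiked vehicle alongside: poor recovery there implicates the excipients, while good recovery points to the drug. Choose the lowest dilution consistently giving 50 to 200% recovery, with the sample and lysate mixture at pH 6 to 8.

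Finally, spike undiluted product and test it over your usual storage period, because a passing in-well spike cannot exclude masking. If recovery declines despite magnesium, test the ingredients separately and the suspension immediately after preparation.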